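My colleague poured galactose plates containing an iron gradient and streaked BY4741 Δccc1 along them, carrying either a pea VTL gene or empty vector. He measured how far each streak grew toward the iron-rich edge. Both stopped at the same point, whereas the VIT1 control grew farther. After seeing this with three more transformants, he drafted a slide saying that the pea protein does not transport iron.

The slide should wait for a test in DY150 Δccc1. Plant VTLs that rescue this W303-derived strain can look inactive in BY4741, and his extra transformants all repeated the same host. He should transform the DY150 mutant with the candidate, VIT1 and empty vector, streak them beside the parent carrying empty vector, and see whether the candidate outgrows the empty-vector mutant. Few proteins support this advice, so the repeat is also his check on it. For now, the slide should call the BY4741 result inconclusive, because rescue can depend on background.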